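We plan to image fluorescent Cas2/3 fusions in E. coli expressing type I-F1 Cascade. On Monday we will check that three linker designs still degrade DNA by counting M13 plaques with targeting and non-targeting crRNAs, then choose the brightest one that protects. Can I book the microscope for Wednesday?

Your schedule rests on a pass-or-fail result that may be reachable in two ways, and the surviving way can cover for the broken one. A protein fragment that grips its partner at two sites still pulls it down after one contact is lost. In your cells, Cascade binding survives whatever the tag does to the nuclease, so you could spend Wednesday imaging a bright, dead enzyme.

This Cascade suppresses M13 without Cas2/3, so protection cannot validate a fusion. Book later, allowing for three independent transformations with a multicopy protospacer-and-PAM plasmid and a non-target plasmid. Include untagged Cas2/3 and Cascade alone, which gives partial interference itself. Calculate non-target over target colonies per microgram, and choose a fusion that clearly beats Cascade alone and approaches the untagged enzyme.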